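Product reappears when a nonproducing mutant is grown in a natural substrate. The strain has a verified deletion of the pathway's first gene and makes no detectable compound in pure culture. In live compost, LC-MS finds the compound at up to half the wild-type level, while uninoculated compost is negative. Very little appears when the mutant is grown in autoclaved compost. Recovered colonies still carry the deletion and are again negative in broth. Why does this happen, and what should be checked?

Most likely, compost organisms supply the intermediate that the deleted enzyme normally makes, and the mutant's remaining enzymes finish the job. That explains why production needs both the mutant and a living community, and why recovered colonies are negative again. Less likely, the precursor is already in the compost and autoclaving destroys it, or the community induces a substitute enzyme in your strain. A resident producer stimulated by inoculation is a more distant possibility.

The quickest check is to feed the mutant in broth with filter-sterilized extract of live compost, the same extract autoclaved, and extract of autoclaved compost, starting at about 10% by volume. Include extract without cells and, if available, the missing intermediate at roughly 10 to 100 µM as a positive control. Rescue points to a soluble precursor or inducer, so look for the intermediate by LC-MS. A negative result is inconclusive, because the intermediate may be consumed as fast as it forms. In that case, reseed autoclaved compost with about 1% live compost, or coculture the mutant with compost isolates. Restored production would implicate living partners.

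The most decisive experiment is to delete a gene for a later, essential step, or the whole cluster. If the compound disappears in live compost, your strain's pathway was making it. If it persists without the cluster, look for a resident producer. To separate precursor supply from an induced bypass, check whether a helper isolate releases the intermediate when grown alone.

Also confirm that the wild type produces in autoclaved compost and that the mutant reaches similar numbers in both substrates, since autoclaving can release inhibitors. Match retention time and MS/MS to a standard, and spike both composts to check recovery and ion suppression.

Meanwhile, don't treat this mutant as a compound-free control in compost, because half the wild-type level may be fully active. The whole-cluster deletion is the better control, as it also avoids accumulating active intermediates.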